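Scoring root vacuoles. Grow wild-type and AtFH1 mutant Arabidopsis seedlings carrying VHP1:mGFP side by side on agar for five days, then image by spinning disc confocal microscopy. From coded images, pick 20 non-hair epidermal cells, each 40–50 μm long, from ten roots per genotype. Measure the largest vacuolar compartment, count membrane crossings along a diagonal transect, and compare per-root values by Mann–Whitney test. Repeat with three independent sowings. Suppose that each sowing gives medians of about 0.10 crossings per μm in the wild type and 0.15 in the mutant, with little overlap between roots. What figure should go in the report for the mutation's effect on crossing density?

What am I actually counting? VHP1:mGFP marks the tonoplast, so each crossing is a resolvable bright membrane along the transect. More crossings mean more subdivision or folding of the vacuole in that plane, though not necessarily more separate vacuoles.

Could the marker create those membranes? Dimerising GFP can stick tonoplast sheets together and produce artificial bulbs, but this is the monomeric form, and both genotypes carry it. Unequal brightness could hide some membranes, but the wild type would have to lose a third of its crossings to explain this gap. That seems unlikely with a bright tonoplast marker and crossings averaging 7 to 10 μm apart. Closely apposed membranes may merge into one line, which would tend to understate the more convoluted genotype.

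I also wonder about developmental stage, since younger cells have more complex vacuoles and a formin mutation could alter growth. However, the cells are matched for type and length, and any residual difference within 40 to 50 μm is unlikely to produce roughly seven crossings against five.

If the mutation did nothing to vacuoles, I would expect overlapping per-root values and no consistent direction between sowings. Instead, coded images give the same clear separation three times.

I would report an increase of about 0.05 crossings per μm, from a median of 0.10 to 0.15, which is about 50%, or 1.5-fold, in non-hair epidermal cells 40 to 50 μm long, reproduced in three independent sowings.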